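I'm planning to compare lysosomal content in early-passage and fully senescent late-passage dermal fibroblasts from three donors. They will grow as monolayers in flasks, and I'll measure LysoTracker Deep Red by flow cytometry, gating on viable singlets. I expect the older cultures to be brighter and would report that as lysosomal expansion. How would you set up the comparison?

Your interpretation is appropriate. Deep Red falls with dose and usually tracks ATP when it is totaled over LNCaP or VCaP spheroids after a few days of drug treatment, where size contributes to the signal. You are measuring individual living cells with established senescence, and those do enlarge their lysosomal compartment.

Stain and acquire each donor's pair together under identical conditions. Subtract the matching unstained median from each stained median, then divide the late-passage value by the early-passage value. Report a consistent increase as lysosomal expansion.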